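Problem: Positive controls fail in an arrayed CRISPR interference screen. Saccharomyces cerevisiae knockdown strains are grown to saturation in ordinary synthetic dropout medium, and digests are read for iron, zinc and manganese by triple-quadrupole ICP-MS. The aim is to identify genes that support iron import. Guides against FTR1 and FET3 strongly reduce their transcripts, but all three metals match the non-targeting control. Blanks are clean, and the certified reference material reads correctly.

Likely cause: The knockdowns may be working while the panel misses their effect. With ample nutrients, yeast lacking high-affinity iron uptake can maintain its essential metals yet accumulate molybdenum, by anything from about a fifth extra to double. A more precise instrument will not necessarily help. The Mo-only profile is known from one deletion screen, so verify it in your system.

Procedure:

1. Make sure the medium contains enough molybdate for cellular Mo to be measured. Run FET3, FTR1 and CTR1 deletions and iron-limited wild type beside the control knockdowns. Confirm that Mo rises with your medium, timing and washes. Examine Fe and Cu too, because these can fall under other growth conditions.

2. Widen the panel to Mo, Fe, Cu, K, Mn, Mg, P, S and Zn. Include Co and Cd when supplied. Use four cultures per strain, as an unreplicated run may overlook around half the hits.

3. After biomass and plate normalization, compute Z = (knockdown value − non-targeting median) / robust standard deviation. Accept high Mo, low Fe or low Cu, starting at 3.5 for increases and −3.5 for decreases. Refine the thresholds against recovered controls and the false discovery rate.

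4. Interpret high Mo, even with normal iron, first as possible iron deficiency. Include copper delivery among the causes, because Fet3 needs copper. Suspect mitochondria, the chief alternative, when K and Mn are also low. Suspect the vacuolar ATPase when Mg, P and Co are low.

5. Before investigating molybdate or sulfate carriers, test chelator sensitivity, iron-regulon induction, and rescue of growth and Mo by iron or copper. Assess respiration on glycerol with and without the supplements, and log the pH of the spent medium.

Limits: Normal Mo does not clear a gene, and some mitochondrial or general transcription defects raise Mo alone. Do not assume the marker works in buffered or iron-poor medium.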